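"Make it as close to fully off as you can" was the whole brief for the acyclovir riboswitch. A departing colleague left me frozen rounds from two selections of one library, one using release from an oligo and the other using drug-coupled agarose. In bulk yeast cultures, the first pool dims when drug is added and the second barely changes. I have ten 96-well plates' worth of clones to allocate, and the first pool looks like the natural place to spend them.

Before I commit, what does a flat bulk signal rule out? One excellent switch among hundreds of plain binders would be invisible. And the agarose pool may hold something the responsive pool has lost. Capture-SELEX only keeps RNAs that can pair with its oligo, so it selects against aptamers that tuck the docking sequence into their own structure, regardless of their strength.

I'll therefore clone two capture rounds and three later column rounds, presort for expression without drug, and try one plate of each. For every clone, I'll normalise to the constitutive fluorophore and divide the untreated value by the treated one.

If the capture plates keep returning the same sequences, the other five plates go to the late column rounds. By the 3/f rule, those 480 clones give me a 95% chance at something present once in 160. Rarer hits could slip through, so I'll ask for more plates.

This is a bet on slim evidence. I'll retransform any outlier and see whether it anneals to the capture oligo. Poor annealing would explain why capture missed it.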